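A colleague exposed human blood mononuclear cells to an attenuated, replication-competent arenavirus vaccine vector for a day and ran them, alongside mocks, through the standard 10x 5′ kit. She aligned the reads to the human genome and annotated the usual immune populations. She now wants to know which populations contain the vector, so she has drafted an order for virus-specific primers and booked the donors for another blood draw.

The repeat is probably unnecessary. Arenavirus RNAs have no poly(A) tails, which makes special primers seem essential, but the kit's oligo-dT captures them anyway, possibly by internal priming. Her count matrix lacks vector genes because her reference lacks them.

She should append the NP, GP, L, Z and transgene coding sequences to the human reference as annotated genes and realign every sample. Any cell with a vector count is then called positive, and positives divided by total cells gives the frequency for each donor and cell type. After a day at a multiplicity of one, LCMV and Pichinde vectors should appear in roughly a third of monocytes and very few lymphocytes.

The mocks should be negative. She should also examine empty droplets and lymphocytes from exposed samples for ambient RNA, raising the threshold if that background is appreciable. Absolute sensitivity is unknown, and detecting RNA does not prove productive infection. The primer order becomes worthwhile only if signal remains poor despite independent evidence of infection.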